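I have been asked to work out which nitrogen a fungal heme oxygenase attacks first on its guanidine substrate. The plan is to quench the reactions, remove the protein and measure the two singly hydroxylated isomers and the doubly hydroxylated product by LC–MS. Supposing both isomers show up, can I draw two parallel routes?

Not yet. In quenched arginine oxygenase supernatants, a week at room temperature wipes out dihydroxyarginine while the monohydroxy signal grows. My bet is that the product slips back without enzyme, and mine might too. A substrate-only blank would miss that.

I'll seal protein-free aliquots with an internal standard and measure each isomer fresh, one incubation's length later and after a week on the bench. If one grows quickly enough to explain its fresh level while the dihydroxy peak drops, I'll count it as likely breakdown. Until then, I'm drawing no second route.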